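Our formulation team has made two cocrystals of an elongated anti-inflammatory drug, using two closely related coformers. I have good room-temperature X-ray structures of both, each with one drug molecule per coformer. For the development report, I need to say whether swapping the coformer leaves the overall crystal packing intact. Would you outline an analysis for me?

Pairs like this often arise because a drug keeps a favoured arrangement while accommodating different partners. What survives may be the entire packing or merely a portion, and routine comparisons can confuse the two.

Start with the drug's core atoms in XPac, using its default limits, and display the resulting construct. A 3-D result can rest on alternate molecules, leaving half unaccounted for however small the dissimilarity index is. Make sure none is passed over.

Follow with Mercury's Crystal Packing Similarity, allowing molecular differences and starting at 20% for distances and 20° for angles. Replace the preset 15 molecules with 30 if your computer can manage it, and use no fewer than 20. A small cluster of long molecules can agree simply because it never meets the next double layer. Look at yours and extend it until it does. Check that the coformers occupy corresponding positions too, since matching the drug alone cannot establish that.

Report isostructural cocrystals only if the construct is all-inclusive and the extended overlay has no misses. Include your atom selection, tolerances, dissimilarity index, count and RMSD. If the programs disagree, describe the common portion and how the remainder changes.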